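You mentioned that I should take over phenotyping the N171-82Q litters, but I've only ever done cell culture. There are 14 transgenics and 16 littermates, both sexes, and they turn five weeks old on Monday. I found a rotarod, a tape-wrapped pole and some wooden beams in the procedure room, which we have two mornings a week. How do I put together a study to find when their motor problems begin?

Test the same mice from six to about 18 weeks old. Rotarod deficits are commonly clear by 10 to 14 weeks, but subtle ones can be present at six, so don't assume a healthy baseline.

1. Next week, confirm you're on the animal protocol, get handling training and accustom the mice to you and the equipment. Have someone code the genotypes.

2. Use the first morning each week for rotarod, after 30 minutes of room acclimation. Run three trials, accelerating from 4 to 40 rpm over five minutes, with 15-minute rests. Count a full passive rotation as a fall.

3. Alternate beam and pole on the second morning, since both won't fit comfortably. Film three trials each, scoring foot slips on a roughly 12 mm beam, and turning, descent and slides on the pole. Young transgenics can finish either task faster than littermates, possibly through poor control. Results vary between labs, so test for differences in both directions and check fast runs for slips and slides.

4. Weigh weekly and check for tremor and hindlimb clasping. Weight gain often stalls, but motor changes can come first. Agree on humane endpoints with the vet, and provide wet food on the floor once signs appear.

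5. Define onset beforehand, for example as the first of two consecutive sessions with earlier rotarod falls or more slips than littermates. Use a mixed model including sex, though your numbers will only reveal large sex differences.

Rehearse with spare mice first, or your improving technique will be mixed into the baseline. If time runs short, prioritize rotarod and weight.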